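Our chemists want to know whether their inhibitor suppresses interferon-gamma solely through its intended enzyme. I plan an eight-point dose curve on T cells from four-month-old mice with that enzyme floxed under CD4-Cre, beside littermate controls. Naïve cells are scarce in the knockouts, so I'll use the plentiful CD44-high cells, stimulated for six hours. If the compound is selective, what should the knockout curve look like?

By picking the cells that remain abundant, you may be picking those in which the engineering failed. Whenever a modification costs cells their ability to persist or multiply, the occasional unmodified cell can leave a disproportionate share of descendants.

Truly enzyme-free cells should give a flat curve with a selective compound, provided they make measurable cytokine. But naïve cell loss encourages the few T cells that Cre skipped to expand and become CD44-high, exactly the cells you intend to collect. They would respond to the inhibitor, perhaps just as controls do, and your chemists could abandon a selective compound for apparently acting without its target.

No prediction is safe until you know what is in the wells. At four months, sort the naïve and both CD44-high subsets, CD62L-positive and CD62L-negative, from the CD4 and CD8 lineages. Test each for floxed and deleted alleles by genomic PCR, since one subset cannot vouch for another. Run the curve only on a fully deleted subset and its matched control. If the plentiful cells retain the gene, they mark the mutants' failure to compete, and cannot serve as enzyme-deficient memory cells.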